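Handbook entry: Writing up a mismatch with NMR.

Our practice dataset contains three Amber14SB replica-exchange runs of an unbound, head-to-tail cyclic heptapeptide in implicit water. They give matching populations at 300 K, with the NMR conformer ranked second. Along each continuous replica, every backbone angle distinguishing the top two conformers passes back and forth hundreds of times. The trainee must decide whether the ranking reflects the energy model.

The hundreds of two-way passages are the deciding detail. Matching runs can mislead when a ring needs a concerted flip of adjacent ψ angles and none of the runs achieves it reversibly. These replicas cross freely, so the ordinary interpretation holds, and there is no need to extend the temperature range.

1. Drop the first 10% of each run and retain the 300 K frames, because early frames reflect the starting geometry and hotter frames have different populations.
2. Calculate both conformers' populations in each run, and use the spread between runs to estimate uncertainty. Frequent exchange makes that spread meaningful.
3. Compute ΔG = −RT ln(p_NMR/p_top), where each p is a population. This states how strongly the model disfavors the measured conformer.
4. Confirm that the simulated temperature, solvent and protonation match the NMR sample, since different conditions can shift a real equilibrium.
5. If they match, report the ranking as a preference of the energy model. Vary the solvent treatment and force field separately before blaming either, because both contribute to that preference.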